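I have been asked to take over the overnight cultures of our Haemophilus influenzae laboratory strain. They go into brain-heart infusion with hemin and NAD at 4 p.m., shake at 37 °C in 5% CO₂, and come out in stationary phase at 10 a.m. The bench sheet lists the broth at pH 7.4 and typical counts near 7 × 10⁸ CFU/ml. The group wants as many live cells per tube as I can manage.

These counts come from cells that acidify their broth and then wait in it, so I should choose the starting pH by morning survival. A few extra tenths would be too timid. This species grows well from pH 9.0, which should give roughly fourfold more survivors than 7.5.

I will set autoclaved broth to 7.5, 8.5 and 9.0 with NaOH, filter it, supplement it freshly and inoculate equally. Since strains may differ, I will plate at 18 hours on three days and keep whichever gives the most colonies.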